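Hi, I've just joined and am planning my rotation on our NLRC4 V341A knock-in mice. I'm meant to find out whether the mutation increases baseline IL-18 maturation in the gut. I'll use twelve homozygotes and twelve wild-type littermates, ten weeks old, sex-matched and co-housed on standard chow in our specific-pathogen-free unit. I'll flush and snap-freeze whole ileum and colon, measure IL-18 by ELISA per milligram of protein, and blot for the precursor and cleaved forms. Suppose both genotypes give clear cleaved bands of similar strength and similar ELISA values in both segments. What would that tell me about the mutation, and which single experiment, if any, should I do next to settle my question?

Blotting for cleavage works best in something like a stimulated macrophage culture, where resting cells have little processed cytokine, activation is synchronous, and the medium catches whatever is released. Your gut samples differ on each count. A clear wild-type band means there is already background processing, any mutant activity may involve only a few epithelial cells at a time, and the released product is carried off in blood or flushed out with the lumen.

Your mice live in a specific-pathogen-free unit, which excludes listed pathogens but leaves abundant gut flora. Could that be supplying the background? Commensals induce intestinal IL-18, and co-housing matches their input without removing it. A contribution from a few mutant cells would be hard to see on top of it, and collecting released cytokine would carry the same background along.

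The informative comparison is therefore one without microbes. In principle that could silence the mutant too, or leave too little retained product to detect, and argument alone won't settle either point. What has been found experimentally in these animals, on a narrow base, is that wild-type gut IL-18 tends almost to vanish in germ-free housing while mutation-driven mature IL-18 stays detectable in whole tissue. A few lanes from the first litters would reveal that.

Treat similar values as inconclusive, since the flora may be hiding a real increase. Your next experiment should compare both genotypes germ-free, beside SPF groups, using the same ELISA and cleavage blots. Rederivation may outlast your rotation, so arrange it now, and have sterility confirmed at harvest.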